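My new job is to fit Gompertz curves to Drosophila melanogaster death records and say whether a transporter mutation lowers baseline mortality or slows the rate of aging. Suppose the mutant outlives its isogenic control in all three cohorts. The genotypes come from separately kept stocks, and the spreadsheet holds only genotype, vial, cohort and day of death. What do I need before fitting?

I need to know that the control isn't sick. An unnoticed infection, probably Nora virus though possibly something else, can shorten its life in every cohort, and my parameters would assign that to the gene.

I'll request Nora RT-qPCR on both stocks, using flies past three weeks old. If either is positive, or the control dies unusually young, I'll ask for embryos of both to get 3 minutes in 3% bleach and two rinses, followed by retesting and new lifespans. I'll interpret only a gap that holds against a clean, healthy control.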